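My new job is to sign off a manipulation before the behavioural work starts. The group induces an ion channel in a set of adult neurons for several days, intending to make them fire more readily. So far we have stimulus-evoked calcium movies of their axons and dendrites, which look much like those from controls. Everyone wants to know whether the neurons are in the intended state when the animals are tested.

Calcium responses in neurites can return to normal over days even though the cell has almost stopped spiking. Our movies therefore cannot tell me whether firing rose, held or collapsed.

What I need most is spike rate against injected current, measured after exactly the induction used for behaviour. I will patch about ten somata per group in vivo, with identically induced, channel-free controls. From around −60 mV, I will give one-second steps from −40 to +100 pA in 10 pA increments, adjusting until controls fire reliably. Only narrow spikes count, and slow plateaus get their own column.

A higher curve earns my signature. A lower one means suppression and a different manipulation. I should also compare input resistance, in case leaky recordings explain the silence, and confirm the channel's current in voltage clamp.

If patching proves impossible, I will average ΔF/F across all cell bodies without a response threshold. The evidence for this mismatch comes from NaChBac in fly Kenyon cells, so our own recordings must decide whether it happens here.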